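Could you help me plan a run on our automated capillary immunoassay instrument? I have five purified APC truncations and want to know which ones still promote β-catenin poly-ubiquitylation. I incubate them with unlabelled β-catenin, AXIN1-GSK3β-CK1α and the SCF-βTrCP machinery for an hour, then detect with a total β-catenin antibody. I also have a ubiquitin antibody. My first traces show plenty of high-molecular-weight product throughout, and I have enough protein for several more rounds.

The product in your traces arises when AXIN1-bound kinases phosphorylate β-catenin and the ligase recognizes it. APC speeds the phosphorylation, but fully active kinases get through much of the substrate unaided, so good and poor truncations look similar on any detector. You need to restrain GSK3 in every reaction you compare. This lowers the APC-independent signal most, and can turn a modest wild-type gain into something near sixfold.

1. Assemble 1 µM phosphatase-treated β-catenin, 150 nM AXIN1-kinase complex, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin, with 200 nM APC or buffer. Add CHIR-99021, then start with 5 mM ATP.

2. Spend your first round on wild type and buffer. Cover 0 to 20 µM inhibitor at equal DMSO, sampling at 15, 30 and 60 minutes.

3. Using the β-catenin antibody within its linear range, calculate f as signal above the di-ubiquitylated peak over total signal. Keep short chains in, as APC produces more of them. Your ubiquitin antibody would also count free chains and modified APC.

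4. Pick the condition maximizing f(wild type)/f(buffer) while buffer remains measurable and substrate persists. I would expect about 5 µM and 30 minutes, but the evidence for that exact optimum is slim, so trust your pilot. If the window is wide without inhibitor, leave it out. Retitrate after changing ATP or kinase levels.

5. Run all truncations and both references at that condition in three independent experiments. Report [f(truncation) − f(buffer)]/[f(wild type) − f(buffer)].

6. Make your negative control by omitting the AXIN1-kinase complex. With so much competing ATP, a few micromolar inhibitor will not stop the reaction.

7. Confirm that phosphodegron signal follows ubiquitylation and that the ranking survives at 60 minutes.

You will probably resolve groups of truncations rather than five distinct ranks. A normal score also leaves open defects that require other cellular factors.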